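Counting lateral roots is meant to reveal whether a treatment changes branching. Yet after seedlings are transferred to fluridone, an inhibitor of carotenoid synthesis, branches multiply on the older root and become scarce on new growth. The overall count may hardly move.

Measuring DNA inside cultured cells is likewise meant to reveal whether a drug blocks its entry. Where few cells normally admit DNA, the drug can increase the total, probably by damaging membranes in the remainder. In either assay, a decrease can be lost if the measurement includes something else that increases.

**Worked case**

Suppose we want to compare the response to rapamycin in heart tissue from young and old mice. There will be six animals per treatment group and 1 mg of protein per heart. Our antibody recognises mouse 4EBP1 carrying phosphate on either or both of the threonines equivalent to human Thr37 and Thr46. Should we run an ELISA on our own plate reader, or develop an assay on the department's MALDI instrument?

An ELISA would return one value for two distinguishable populations, allowing gains to offset losses. Doubly phosphorylated protein is the counterpart of new root and genuine DNA uptake. Singly phosphorylated protein, produced when one phosphate is lost, is the potentially rising component. Evidence for that rise comes from cultured cells and is limited, so in heart it is a suspicion. If it occurs more in old animals, age could appear to confer resistance.

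A flat ELISA or Western cannot settle this, so choose MALDI. Roots and cells can be scored by eye, whereas these forms must be distinguished by mass. Digest 100–200 µg of protein, keeping the epitope intact and both sites together. Because the tissue is unlabelled, spike every digest equally with heavy synthetic standards for both mouse forms. Desalt and capture overnight at 4°C on beads bearing the same antibody. For each form, divide the treated endogenous/standard ratio by the control ratio, correct for total 4EBP1, and only then compare ages.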